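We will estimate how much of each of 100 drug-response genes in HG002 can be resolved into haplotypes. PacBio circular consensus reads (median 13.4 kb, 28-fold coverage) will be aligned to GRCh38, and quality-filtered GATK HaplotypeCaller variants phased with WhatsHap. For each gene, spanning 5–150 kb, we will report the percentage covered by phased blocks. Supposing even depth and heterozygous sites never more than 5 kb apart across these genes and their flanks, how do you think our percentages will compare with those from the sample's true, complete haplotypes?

The natural expectation is that your percentages will closely match the true haplotypes, at or near 100% for each gene, because accurate long reads at this depth support both variant calling and phasing.

Read length could undo that if a 150 kb gene were harder to resolve simply because no 13.4 kb read spans it. However, WhatsHap builds blocks by chaining overlapping reads, so it only needs each heterozygous site linked to the next. Blocks break where a stretch without usable heterozygous sites is too long to bridge. Your largest gap is 5 kb, which would be spanned by roughly 28 × (13.4 − 5)/13.4, or about 18 reads. Even if filtering removed one site and left a 10 kb gap, roughly seven reads would still cross it. Heterozygous sites in the flanks also let blocks extend past both ends of each gene.

The expectation therefore holds. Essentially every gene should be fully covered, usually by a single block, with no meaningful decline in percentage from the shortest genes to the longest.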